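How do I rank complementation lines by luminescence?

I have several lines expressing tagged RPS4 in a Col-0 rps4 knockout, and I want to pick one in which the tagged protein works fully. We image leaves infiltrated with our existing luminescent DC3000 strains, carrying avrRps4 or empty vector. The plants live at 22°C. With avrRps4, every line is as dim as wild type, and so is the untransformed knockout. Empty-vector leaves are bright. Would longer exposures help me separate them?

Grow and infect a new set at 24°C, and establish that the untransformed knockout is susceptible before ranking anything. At present you have no defect to rescue, so a dead transgene would pass, whatever the exposure.

Columbia has backup resistance at 22°C, some of it from its accession-specific SNC1 gene. Just two degrees of warming can leave the knockout fully susceptible while RPS4 still protects wild type. Your dim knockout therefore does not yet show that RPS4 is permanently redundant.

1. Pilot wild type and the knockout at 22°C and 24°C, one after the other if space is short. Not every lab sees this shift, so test it before committing all your lines.

2. Record temperature at leaf height, and match humidity and lighting between runs. Keep trips to the imager brief.

3. Use four-week-old, short-day plants and give every genotype both strains. The usual plating assay uses 5×10⁴ CFU/mL with sampling on days 0, 2 and 4. Plate some leaves to establish where light output tracks bacterial numbers, since early samples may be below detection.

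4. Subtract camera background and take log10 of the signal per leaf area. Calculate protection as the empty-vector mean minus the avrRps4 mean.

5. Choose the temperature at which wild type is protected and the knockout has clearly lost protection. If both remain protected, try slightly warmer. If neither is, suspect the assay or too much heat, as 28°C defeats wild type too.

6. Test the tagged lines there, alongside both controls. Each line's rescue is its protection minus the knockout's, and full rescue matches wild type minus knockout.

7. Be wary of lines that are also dim with empty vector, because that points to elevated basal defense.

Repeat your best candidate independently, and state the background and temperature when you report that it complements.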